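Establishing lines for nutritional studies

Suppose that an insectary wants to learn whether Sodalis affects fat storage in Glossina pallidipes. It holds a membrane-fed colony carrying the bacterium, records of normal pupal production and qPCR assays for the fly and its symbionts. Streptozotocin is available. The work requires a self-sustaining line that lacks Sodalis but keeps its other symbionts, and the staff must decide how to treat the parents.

The dose must be chosen on reproduction as well as clearance. It is tempting to accept any dose that spares Wigglesworthia, since fertility depends on that symbiont. In G. morsitans morsitans, however, 2.5–20 µg per ml of blood causes ovarian atrophy while Wigglesworthia remains at normal density. Each female leaves at most one larva in her life, apparently because the drug harms her directly. Continuous feeding at 0.5 µg/ml preserves fecundity and still gives cleared progeny.

These figures rest on one colony fed defibrinated horse blood, and neither the minimum effective dose nor the toxicity threshold is known. G. pallidipes therefore needs a pilot.

1. Set up untreated cages and a narrow dose range, such as 0.25, 0.5 and 1 µg/ml. Medicate every meal from emergence, feeding about every 48 hours. Injection is unnecessary.
2. Mate females at three to four days old, or at the colony's established mating age if that differs, and continue treatment throughout reproduction.
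3. For each cycle, divide larvae deposited by surviving females and compare with controls. Follow at least two cycles, since a damaged female can deliver her first larva. If deposition ceases, dissect ovaries and measure Wigglesworthia. Atrophy with normal density points to toxicity.
4. Retain every pupa, sorted by dose and cycle.
5. Screen offspring by qPCR for a single-copy Sodalis gene, such as exochitinase, and by microaerophilic culture, with untreated flies as positive controls. For Wigglesworthia, and Wolbachia if present, divide symbiont genome copies by host genome copies and compare with age-matched controls.
6. Adopt the lowest dose giving cleared offspring and sustained fecundity, and size cages from its yield.
7. Intercross flies from cleared cohorts without antibiotic, confirm clearance in their progeny and retest every two weeks.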